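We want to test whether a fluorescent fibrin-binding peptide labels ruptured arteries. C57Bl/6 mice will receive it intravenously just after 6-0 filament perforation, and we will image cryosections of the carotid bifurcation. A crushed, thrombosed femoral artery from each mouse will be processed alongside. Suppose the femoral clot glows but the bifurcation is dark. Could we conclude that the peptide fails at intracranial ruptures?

A bad batch or missed injection would be the usual objection, but the bright femoral clot would dispose of that. The weak link is that nobody will have seen the injury in the tissue being scored. Anything stiff that is fed blindly down a flexible channel can puncture a curve on the way, leaving its supposed destination unharmed.

If your filament does this, the bifurcation has no rupture to label, and you could discard a perfectly good peptide.

So no, you could not. C57Bl/6 mice usually appear to be perforated in the proximal intracranial carotid, probably at its sharp bend just inside the skull, although the spot varies. Freeze the artery in one piece, from a cut flush with the carotid canal's inner opening to beyond the bifurcation. Work through it from the proximal end, checking the stump in the bone if you find no tear. Score the peptide only where neighbouring stained sections show a breach.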